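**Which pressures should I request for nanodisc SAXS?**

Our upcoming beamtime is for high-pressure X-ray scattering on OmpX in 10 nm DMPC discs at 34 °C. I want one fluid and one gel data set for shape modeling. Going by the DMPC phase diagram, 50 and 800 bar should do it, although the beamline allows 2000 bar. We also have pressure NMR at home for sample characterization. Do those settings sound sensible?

**Best answer:** You would be modeling two mostly fluid samples. With OmpX inside, these discs gel about 600 bar later than empty ones, so expect a midpoint around 1150 bar at 34 °C.

Use your NMR system before traveling. At that same temperature, collect proton spectra of the loaded batch at 100 bar intervals, letting each step settle for 15 minutes. The acyl-chain intensity traces a falling S-shaped curve whose inflection gives the midpoint. Keep 50 bar for the fluid exposure, and move the gel exposure onto that curve's lower plateau.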